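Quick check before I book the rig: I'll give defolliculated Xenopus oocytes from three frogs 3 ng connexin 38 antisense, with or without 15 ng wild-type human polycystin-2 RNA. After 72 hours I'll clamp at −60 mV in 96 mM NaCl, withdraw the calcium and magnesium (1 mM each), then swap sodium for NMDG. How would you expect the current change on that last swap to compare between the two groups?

Calcium and magnesium inhibit inward sodium flow through polycystin-2, so removing them should uncover an inward current at −60 mV. NMDG is too bulky to pass appreciably, so the last swap takes that current away, and the trace moves towards zero.

Now, oocytes have their own response to losing divalents, and I'd wonder whether that could swamp yours. The main source is connexin 38 hemichannels, though, and you've given both groups antisense with three days to work. Any remaining endogenous current or leak should be similar in both, so the antisense-only oocytes measure it for you. It could add to both responses, but there's no good reason for it to create a consistent gap between them.

So I'd expect a clearly larger loss of inward current in the polycystin-2 oocytes, with only a small shift in controls. Wild-type channels aren't very active, so the absolute current will probably be modest. Compare the groups within each frog, take the excess as the polycystin-2-dependent sodium current, and go ahead and book the rig.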